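An enzymologist naturally takes an unmoved chromatography peak for unreacted material. Yet adding a neutral sugar and a charged unit to a short chain can shift it equally in opposite directions, leaving product hidden in the starting peak.

Likewise, plant geneticists may take a correctly sized PCR band for gene replacement, although donor DNA can form the same junction and integrate somewhere else in the genome. In both cases, one measurement gives two different things the same label.

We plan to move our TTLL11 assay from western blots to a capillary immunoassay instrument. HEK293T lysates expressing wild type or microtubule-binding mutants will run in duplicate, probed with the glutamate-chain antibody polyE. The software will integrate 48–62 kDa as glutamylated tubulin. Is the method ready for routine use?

This window, like the peak and the PCR band, accepts anything that falls inside it. On gels, these lysates show an unidentified substrate between α- and β-tubulin that binding mutants still glutamylate. Its capillary position is unknown, but if it shares the window, defective mutants will appear active on tubulin. Validate the method first.

1. Run wild type, empty vector and binding-defective I594W on both the instrument and a tubulin-resolving gel.
2. Locate α and β with their own antibodies.
3. Look for the extra signal, which should persist in I594W as tubulin signal falls.
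4. Integrate β alone, excluding that signal. If the instrument cannot separate them, keep using the gel.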